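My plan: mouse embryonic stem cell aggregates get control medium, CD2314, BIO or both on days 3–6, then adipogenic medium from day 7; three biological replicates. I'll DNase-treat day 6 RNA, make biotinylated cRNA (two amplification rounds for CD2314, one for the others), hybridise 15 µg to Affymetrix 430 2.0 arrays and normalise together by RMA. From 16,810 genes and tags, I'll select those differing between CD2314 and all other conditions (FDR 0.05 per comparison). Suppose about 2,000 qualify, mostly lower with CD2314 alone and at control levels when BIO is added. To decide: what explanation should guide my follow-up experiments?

The pattern suggests that CD2314 represses genes and BIO reverses this, but could the array preparation produce it? Random false positives should account for only a small share at this FDR. Systematic bias is different, and CD2314 alone is the only condition amplified twice. A second round shortens cRNA, increases 3′ bias and underrepresents particular transcripts, reproducibly across replicates. Hybridising equal masses and applying RMA will not remove those probe-specific losses.

My filter selects exactly what distinguishes the twice-amplified samples from everything else. The apparent rescue follows too, because CD2314 plus BIO was amplified once, like the control. This could readily affect thousands of probe sets. Some real responses are probably included, but treatment and protocol are completely confounded, so no batch correction can separate them.

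My working explanation should be amplification bias. Before pursuing Wnt or GSK3 mechanisms, I'll test a spread of hits by RT-qPCR on unamplified RNA and repeat the arrays with one protocol for all four conditions.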